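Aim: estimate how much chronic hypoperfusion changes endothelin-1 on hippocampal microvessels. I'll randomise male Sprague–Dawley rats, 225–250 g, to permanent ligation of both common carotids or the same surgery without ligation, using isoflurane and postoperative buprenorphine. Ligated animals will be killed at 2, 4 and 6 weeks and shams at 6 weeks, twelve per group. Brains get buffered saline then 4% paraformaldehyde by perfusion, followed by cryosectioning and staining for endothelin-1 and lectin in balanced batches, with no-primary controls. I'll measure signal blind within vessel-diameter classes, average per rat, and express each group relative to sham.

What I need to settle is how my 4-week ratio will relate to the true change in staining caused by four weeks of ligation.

Consider what a hippocampal endothelial cell experiences in a sham rat. It sees anaesthetic and analgesic on the day of surgery, then some inflammatory signalling that fades over one to two weeks. By week four it has long had normal flow in a healthy young adult, and week six is much the same. In a ligated rat, flow drops abruptly and partly recovers as the vertebrobasilar supply enlarges. That adaptation is part of the four-week effect you want, and perfusion fixation captures it in both groups alike.

The main concern is that your shams are two weeks older and two weeks further from surgery. Your ratio equals the true ratio multiplied by four-week sham staining divided by six-week sham staining. To turn no effect into a ratio of 1.5, baseline staining would have to fall by a third between roughly 12 and 14 weeks of age. With the wound healed and the vessels mature, that is implausible, and I would guess at a few percent. Residual surgical effects are more conceivable at two weeks.

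Your four-week ratio should therefore closely approximate the true fold change in staining caused by four weeks of ligation, with any timing bias small beside variation between rats. The six-week shams are a reasonable reference.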